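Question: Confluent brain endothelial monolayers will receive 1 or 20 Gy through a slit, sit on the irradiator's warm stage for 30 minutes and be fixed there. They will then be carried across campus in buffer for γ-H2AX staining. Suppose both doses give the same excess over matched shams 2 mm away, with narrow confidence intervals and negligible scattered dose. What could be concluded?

Model answer: The plan includes transporting partly irradiated cultures under liquid. Motion can weaken a signal passed between cells, probably by dispersing the messengers that keep it going. In living endothelium this can lower distant bystander damage, which would make two similar scores hard to interpret.

That requires the motion to occur while the cells are signalling. These dishes rest throughout the response and travel only after fixation, when the γ-H2AX pattern is already preserved. Sloshing buffer cannot alter how much damage developed.

The ordinary reading therefore holds. There is a bystander response at 2 mm, and at 30 minutes it is about as large after 1 Gy as after 20 Gy. Transport the dishes as planned, and report the sham-subtracted percentages as the undisturbed response at that time and distance.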